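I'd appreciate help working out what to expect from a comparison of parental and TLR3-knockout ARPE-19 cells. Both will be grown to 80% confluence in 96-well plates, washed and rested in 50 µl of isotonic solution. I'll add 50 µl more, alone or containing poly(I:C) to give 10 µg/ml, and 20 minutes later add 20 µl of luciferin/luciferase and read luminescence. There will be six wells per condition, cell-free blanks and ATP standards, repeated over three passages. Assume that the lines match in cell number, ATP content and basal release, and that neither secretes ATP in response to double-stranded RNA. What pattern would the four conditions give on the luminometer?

Light output will follow the ATP present in each bath when the reagent is added. With matched basal release and no secretory response, a difference would require another source of ATP or a change in its detection.

Cell rupture deserves consideration because cytoplasmic ATP is millimolar while bath ATP is usually nanomolar, so lysis of even a fraction of a percent of the cells could be visible. However, poly(I:C) would have to cause that damage within 20 minutes. At 10 µg/ml without a transfection reagent, this polyanion is not expected to disrupt membranes, and death through double-stranded RNA signalling generally takes hours. Extra lysis is therefore unlikely in either line.

Washing and pipetting can also release ATP mechanically, sometimes enough to rival the resting level. Here every well receives the same wash, the same 50 µl addition and the same 20 µl of reagent, so this raises the shared baseline and adds scatter without separating the groups.

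Interference with luciferase is also unlikely to matter. The poly(I:C) supplies roughly 30 µM of nucleotide phosphate, too little to deplete the millimolar magnesium of a typical assay, and it neither substitutes for ATP nor absorbs the emitted light.

All four conditions should give approximately the same luminescence, above the cell-free blanks. Parental and knockout cells should each show a poly(I:C)-to-vehicle ratio near one. Absolute counts may shift between passages, but there should be no consistent effect of treatment or genotype, and no interaction between them.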